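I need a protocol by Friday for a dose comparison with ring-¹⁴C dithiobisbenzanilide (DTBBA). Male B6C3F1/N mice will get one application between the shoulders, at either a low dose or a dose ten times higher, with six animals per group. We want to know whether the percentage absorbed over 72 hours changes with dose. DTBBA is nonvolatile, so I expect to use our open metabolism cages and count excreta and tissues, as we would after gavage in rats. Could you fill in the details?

The most important change is to replace the open cages and collect expired air in both groups. These mice exhale a few percent of an oral or intravenous DTBBA dose as ¹⁴CO₂, although rats exhale almost none. Leaving out an elimination route makes summed absorption too low.

The oral figure is not a safe ceiling for skin work either. At a low dermal dose, CO₂ traps can hold about a quarter of the label counted as absorbed. That figure rests on sparse, highly variable measurements that do not separate route from dose or collection time, so each of your groups needs its own collection.

1. Apply a measured dose to clipped skin and cover the site with a steel mesh guard.
2. Place each mouse straight into its own glass metabolism chamber.
3. Draw chamber air through two isopropanol traps for volatile organics and then two 1 N NaOH traps for CO₂. Keep all four on wet ice.
4. Collect traps and urine at 4, 8, 12, 24, 48 and 72 hours, rinsing the cages each time. Collect feces daily.
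5. Count three aliquots of every trap by liquid scintillation and scale up to the trap volume.
6. At termination, wash and excise the site, and take tissues and gut contents. Count these along with the excreta, rinses, washes and guard.
7. Add excreta, expired label and tissues to obtain the absorbed dose. Report dose-site skin, unabsorbed dose and total recovery separately.

Give CO₂ its own column, because impurities or breakdown on the skin could supply some of it, and that portion would overstate absorption.

For Friday, specify twelve chamber runs with identical 72-hour trapping, and compare the two doses on percent absorbed with expired label included.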